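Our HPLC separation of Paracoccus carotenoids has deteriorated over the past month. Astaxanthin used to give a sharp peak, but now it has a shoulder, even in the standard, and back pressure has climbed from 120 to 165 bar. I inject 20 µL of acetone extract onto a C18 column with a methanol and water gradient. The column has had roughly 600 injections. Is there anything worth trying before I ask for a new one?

Yes, it's worth an afternoon. A shoulder in the standard together with rising pressure most likely means a partly blocked inlet frit or fouled column head, since acetone extracts carry lipids and fine cell debris. I'd work through these steps, injecting the standard after each.

1. Remove any guard cartridge or inline filter. If the peak and pressure recover, just replace that part. Also check the pressure with a union in place of the column to rule out an instrument blockage.

2. Wash the column to waste with the detector disconnected. Rinse out any buffer with 10% methanol, then run 20 column volumes each of methanol, isopropanol and methanol again. That is about 30 mL each for a 150 × 4.6 mm column. Use roughly a third of your normal flow for isopropanol, which is viscous.

3. Reverse the column and repeat the wash at low flow to dislodge particles from the frit. Check that the manufacturer allows this, especially for particles of 3 µm or smaller.

4. If the pressure recovers but the shoulder stays, make fresh standard in dim light, because astaxanthin isomerizes in solution. On a diode array, cis isomers show a slightly blue-shifted maximum, and 13-cis has an extra band near 370 nm.

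5. Inject 5 µL, or dilute the sample in methanol. Acetone at 20 µL can distort peaks, which may aggravate the shoulder, although it wouldn't explain the pressure.

If a small injection of fresh standard still has a shoulder after washing and remaking the inlet fitting, the bed probably has a void and the column needs replacing. Six hundred injections of crude extract is a respectable life, so the request is easy to justify.

Whichever column you end up with, use a guard, pass extracts through 0.2 µm PTFE filters, and finish each batch with a strong solvent wash.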